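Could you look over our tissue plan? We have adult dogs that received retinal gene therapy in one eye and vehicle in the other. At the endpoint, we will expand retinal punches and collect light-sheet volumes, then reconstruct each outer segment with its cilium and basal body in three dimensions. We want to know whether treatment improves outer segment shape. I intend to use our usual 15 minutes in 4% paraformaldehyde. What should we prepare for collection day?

Prepare two strengths of paraformaldehyde and allow an extra day. With the cornea, lens and vitreous removed, both eyecups need **3 hours at 4%, then 24 hours at 2%**. Your usual timing leaves dog outer segments fragmented and irregularly swollen, which could conceal a treatment benefit. Light-sheet imaging cannot recover shape lost during preparation. Longer fixation preserves it better, with no evident cost in expansion or ciliary protein localization.

Afterward, collect matched 5 mm punches, isolate the neural retina and keep it unfrozen. Anchor overnight (2% acrylamide, 1.4% formaldehyde, 37°C). Infiltrate with monomer for 90 minutes before introducing initiators, then polymerize for 45 minutes on ice and an hour at 37°C. Complete all 90 minutes of SDS denaturation at 95°C before expansion and labeling.

The evidence for this schedule is slim, so rehearse on spare healthy dog retina with your own antibodies. Compare rhodopsin and cone arrestin staining against an unexpanded section, as intact cilia prove nothing about outer segments. Also confirm that the gel widens about 4.2-fold.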